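A vascular biologist would naturally assume that an inhibitor of the signalling protein Rho lowers a cell's total active Rho. Yet DLC1 can block activation at the bottom membrane while whole-cell assays show nothing, because activity elsewhere fills the reading. Any local effect can disappear into a global measurement.

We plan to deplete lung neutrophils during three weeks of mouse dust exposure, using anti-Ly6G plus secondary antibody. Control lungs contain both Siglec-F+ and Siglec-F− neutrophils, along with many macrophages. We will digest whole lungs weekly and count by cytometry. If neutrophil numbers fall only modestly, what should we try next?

The count merges distinguishable populations, so a steady one could disguise the collapse of another.

| Rho assay | Lung experiment |
|---|---|
| Suppressed membrane pool | Depleted subset |
| Activity elsewhere | Persisting subset |
| "Inactive inhibitor" | "Failed antibody" |

You could therefore abandon a regimen that works well on one population.

In the nose, prolonged treatment can remove Siglec-F+ neutrophils more consistently than Siglec-F− ones, for unknown reasons. Findings vary between laboratories, and in lung this is a suspicion to test before raising the dose:

- Inject fluorescent anti-CD45 intravenously just before euthanasia, and exclude the labelled blood cells.
- Stain Ly6G intracellularly, since treatment masks the surface epitope.
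- Separate neutrophils by Siglec-F, as the division here is by marker.
- Report both subsets' counts against matched controls on days 7, 14 and 21.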